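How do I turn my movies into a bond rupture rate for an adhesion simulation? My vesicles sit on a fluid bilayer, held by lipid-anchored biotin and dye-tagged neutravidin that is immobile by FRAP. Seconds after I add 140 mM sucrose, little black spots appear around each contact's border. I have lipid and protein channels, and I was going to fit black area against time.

Best answer: That fit could count relocated bonds as broken. FRAP reports thermal motion, whereas water blisters stretch bonds and can shove them aside intact. Crowding merely keeps the resulting holes small and near the border.

First match the spots to domes in your lipid channel. Then sum background-subtracted protein signal over the whole adhered region, redrawing its outline as it expands, and correct for bleaching using unshocked vesicles. Only a falling total suggests rupture. A flat total supports displacement and gives you no rate to fit. Check several vesicles, since evidence for conservation remains modest.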